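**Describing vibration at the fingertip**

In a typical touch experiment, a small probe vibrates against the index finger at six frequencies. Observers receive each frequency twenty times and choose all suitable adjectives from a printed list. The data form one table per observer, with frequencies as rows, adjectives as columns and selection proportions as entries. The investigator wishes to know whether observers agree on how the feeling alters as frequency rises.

Correlating the tables cell by cell can conceal substantial agreement, because observers favor different adjectives for the same transition. Removing column means cannot move a change from "whirring" into "tingling."

Instead, work within each table first. For every pair of rows, sum the squared differences and take the square root. Correlate the resulting fifteen distances between observers, and report the mean Pearson coefficient. A high value indicates that the same frequencies feel relatively alike or unlike, although the sensations themselves may differ. Validation remains sparse, and direct dissimilarity ratings provide a useful check.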